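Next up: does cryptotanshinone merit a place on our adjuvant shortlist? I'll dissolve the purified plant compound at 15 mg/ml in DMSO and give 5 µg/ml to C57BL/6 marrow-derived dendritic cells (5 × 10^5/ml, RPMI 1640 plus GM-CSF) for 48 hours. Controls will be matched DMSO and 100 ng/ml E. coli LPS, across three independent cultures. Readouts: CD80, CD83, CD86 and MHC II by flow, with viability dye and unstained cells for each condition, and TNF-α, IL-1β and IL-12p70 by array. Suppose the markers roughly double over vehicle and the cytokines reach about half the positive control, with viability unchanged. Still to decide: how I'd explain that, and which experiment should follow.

Higher costimulatory markers and MHC II, together with these cytokines, look much like a response to LPS, so I first wonder about endotoxin in the compound. Reaching half the response to 100 ng/ml LPS would take, roughly, a nanogram per ml. With only 5 µg/ml of compound in the well, the powder would need to be about 0.02% endotoxin by weight, or around 2,000 EU/mg. That is conceivable for a plant polysaccharide or bacterially expressed protein, but even a tenth of it would be heavy contamination for a purified, lipophilic small molecule. Contaminated medium or DMSO would also affect my vehicle wells. Endotoxin is therefore an unlikely explanation.

Could the compound's colour distort the flow readings? It is an orange-red quinone, but my unstained cells for each condition would reveal added fluorescence, and that would not explain secreted cytokines. Stress from the dosing also seems a poor explanation, since DMSO is only about 0.03% and viability is unchanged.

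I'd read this as cryptotanshinone, at about 17 µM, driving moderate dendritic cell maturation, with IL-12p70 suggesting the capacity to support Th1 responses. Its known inhibition of STAT3, a brake on dendritic cell activation, offers a possible mechanism, though these data don't establish one. It earns a provisional place on the shortlist, and my next experiment would ask whether the cells prime T cells better. I'd load compound-, vehicle- and LPS-treated cells with ovalbumin, wash them well to limit drug carryover, and culture them with dye-labelled naive OT-II cells, measuring proliferation and IFN-γ after three to four days. A clear gain over vehicle would justify immunising mice with antigen, with and without the compound.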